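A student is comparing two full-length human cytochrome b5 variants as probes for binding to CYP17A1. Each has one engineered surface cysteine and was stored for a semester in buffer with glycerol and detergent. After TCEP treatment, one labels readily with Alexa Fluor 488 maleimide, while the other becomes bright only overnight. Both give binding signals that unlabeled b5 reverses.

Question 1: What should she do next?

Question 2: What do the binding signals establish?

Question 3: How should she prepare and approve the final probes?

Answer 1: She should check both stocks on a nonreducing gel, comparing untreated protein, TCEP-treated protein and protein given 10 mM DTT for 30 minutes at room temperature. The slow variant may be a TCEP-resistant disulfide dimer, running at twice the monomer mass. She should adjust reduction until essentially only monomer remains.

Answer 2: They support binding but leave the dye's location unknown. Overnight, maleimide can modify lysines and the amino terminus, and b5 labeled this way can still give a reversible signal.

Answer 3: She should reduce each batch under the verified conditions, desalt thoroughly because DTT consumes maleimide, and immediately add fivefold excess dye. After two hours at room temperature near pH 7.4, she should remove free dye. Heme-corrected absorbance at 493 nm, divided by 72,000 M⁻¹ cm⁻¹ and the path length, should indicate about one dye per protein, while cysteine-free b5 should remain nearly unlabeled. Approval requires tandem mass spectrometry of tryptic peptides, searching cysteine, lysine and the amino terminus for the dye and its hydrolyzed adduct, and finding them only on cysteine.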